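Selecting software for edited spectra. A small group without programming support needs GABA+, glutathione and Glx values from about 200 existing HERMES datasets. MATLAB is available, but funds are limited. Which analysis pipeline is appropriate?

Osprey is the best fit. It is free, runs in MATLAB with a graphical interface, supports HERMES, and handles alignment, fitting and tissue correction in batches. Setup mostly involves editing an example job file. Install SPM12 for segmentation, and check the required MATLAB toolboxes against your licence.

Take GABA+ and glutathione from their respective difference spectra. For adults, prespecify Glx from the GABA difference spectrum, with the sum as a sensitivity analysis, since sum Glx tends to be more variable and can depend on linewidth. This does not hold everywhere, so check each estimate's coefficient of variation and correlation with linewidth, by region and scanner, before comparing groups. Treat Glx as exploratory, since neither estimate reliably ranks people as short-echo values do, even after rescaling. If short-echo spectra were acquired from the same voxel, use those for Glx.

Start with about ten datasets, using raw exports that retain individual transients, plus water references and T1 images. Confirm that GABA+ appears at 3.0 ppm and glutathione at 2.95 ppm in the correct difference spectra, because editing order varies between implementations. Then fix the software version, settings and exclusion criteria before running all 200. Inspect every fit for lipid contamination and subtraction artefacts, and report both tissue-corrected water-referenced values and creatine ratios.

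Gannet, also free, is a good alternative if simplicity or comparison with earlier Gannet studies matters most, and its Glx also comes from the co-edited peak in the GABA difference spectrum. LCModel is now free too, but needs separate preprocessing and matching basis sets, making it harder to run without support.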